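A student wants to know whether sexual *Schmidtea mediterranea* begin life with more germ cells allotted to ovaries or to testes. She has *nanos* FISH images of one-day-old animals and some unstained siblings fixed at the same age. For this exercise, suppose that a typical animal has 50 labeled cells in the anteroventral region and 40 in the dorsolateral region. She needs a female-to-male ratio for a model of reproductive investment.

**1. Most people would divide 50 by 40 and report a female bias. Why does that fail?**

The numerator includes probable somatic cells. About 60% of anteroventral *nanos* cells in such hatchlings lack *piwi-1*, which germ cells express. Essentially all dorsolateral ones have it, so the error does not cancel.

**2. What provisional ratio should she use?**

She should multiply each count by its region's coexpressing fraction: (50 × 0.4) / (40 × 1.0) = 0.5. The apparent female excess becomes a twofold male excess. This must be labeled an estimate, because the factors have limited support and apply only to day-old sexual animals of this species.

**3. How can she obtain the ratio directly?**

She should label the siblings for *nanos*, *piwi-1* and DNA, then count nuclei surrounded by both transcripts in individual confocal sections, calculating a ratio for each animal. Dorsolateral *nanos* cells and ventral neoblasts must show clear *piwi-1* before she trusts any negative. Counting *klf4l* cells instead would understate the ratio, because that marker detects nearly all male germ cells but little more than half the female ones.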